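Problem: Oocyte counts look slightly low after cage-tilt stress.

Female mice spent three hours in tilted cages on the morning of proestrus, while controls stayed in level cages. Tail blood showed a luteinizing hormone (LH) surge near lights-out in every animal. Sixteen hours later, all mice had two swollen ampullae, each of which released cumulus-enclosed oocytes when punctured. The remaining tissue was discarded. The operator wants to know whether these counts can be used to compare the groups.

A hasty score can label a stressed mouse anovulatory when her oocytes have already left the ampulla, apparently after early ovulation. That risk arises when evening LH is flat and the ampulla is unswollen or empty, and it calls for searching the entire oviduct.

Here, every mouse surged on schedule and had cumulus-enclosed oocytes in both ampullae, which indicates approximately normal timing. Use the counts as they stand. Add the two sides for each mouse and compare the groups as usual, treating the animal as the experimental unit.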